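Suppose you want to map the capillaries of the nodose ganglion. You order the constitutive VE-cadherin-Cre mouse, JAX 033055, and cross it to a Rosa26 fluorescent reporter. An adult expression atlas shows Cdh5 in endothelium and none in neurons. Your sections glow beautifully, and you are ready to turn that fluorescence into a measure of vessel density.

That glow records an irreversible excision, which may have happened long before adulthood. In this strain, nearly all nodose and lumbar dorsal root neurons have undergone it, probably because their embryonic precursors briefly used the promoter. Sympathetic stellate neurons have not. Your adult atlas misses that history, and your density would include neurons. So stain for CD31 and measure only the positive tubes. The evidence is narrow, so also stain several animals for NeuN and count fluorescent neurons. For an endothelial comparison that spares dorsal root neurons, use Tie2-Cre.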